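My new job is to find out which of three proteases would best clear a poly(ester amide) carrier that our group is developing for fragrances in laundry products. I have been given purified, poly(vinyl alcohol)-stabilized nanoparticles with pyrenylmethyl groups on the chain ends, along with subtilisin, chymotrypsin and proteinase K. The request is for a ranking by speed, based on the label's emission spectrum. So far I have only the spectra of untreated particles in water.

My first instinct is to wait a fixed time and see which enzyme lowers I_III/I_I most. That would fail twice over. In this polymer family the label already reads about 0.61 in intact particles, perhaps because of polar backbone groups or absorbed water, and breakdown pushes it up to around 0.67–0.69. The ratio can also crest and retreat, so a quick enzyme past its crest could match a slow one still climbing. I need whole curves.

I will use about 6.5 µg/mL particles in water at 37 °C, reading at that temperature throughout. Proteinase K at 167 µg/mL will be my reference, and I will start the others at the same mass concentration, with replicates and enzyme-free cuvettes.

For each spectrum I will excite at 339 nm, use 2.5 nm excitation and 5 nm emission bandwidths, and step finely from 350 to 450 nm. After checking where the maxima lie, I will take R = I(387 nm)/I(376 nm).

Before the digestions, I need the intact baseline and a sample held in 2 mM NaOH for 24 hours at 37 °C, to show this polymer's direction and span. Adding base or enzyme should cause no instant jump.

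Then I will read every few minutes, spacing the readings out until R settles, and plot ΔR = R(t) − R(0). I am looking for a gain of 0.03–0.08 that the controls lack. Three replicate standard deviations will be my working, unvalidated cutoff.

The shortest time to the peak wins. I cannot assume that the other proteases give a peak, so I will run light scattering alongside at fixed detector settings, relying on count rate because late sizes are unreliable. Mass spectrometry will confirm cleavage. My report will give no percent degraded, since particles remain at the peak and the retreat is not reassembly of intact carrier.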